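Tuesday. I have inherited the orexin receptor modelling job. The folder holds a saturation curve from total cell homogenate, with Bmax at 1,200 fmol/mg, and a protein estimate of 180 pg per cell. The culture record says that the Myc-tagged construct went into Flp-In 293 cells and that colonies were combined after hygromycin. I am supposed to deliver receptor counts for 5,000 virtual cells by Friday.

The colonies were combined, and I see no staining record. That leaves me knowing only that these cells resist hygromycin. One integration site makes a tight peak tempting, but some receptors give pools stretching from blank to very bright. I have no reliable odds for this one.

I can trust the average: M = 0.602 × 1,200 × 180 ≈ 130,000. If half are blank, though, the others carry 260,000, and I would misdescribe both groups.

I'll request anti-Myc flow cytometry with parental controls, permeabilised because homogenate binding includes internal receptor. Then I can subtract background, normalise to M and resample 5,000 events, checking that the mean, negatives and top end survive.

Meanwhile I'll build provisional sets with blank fractions f of 0, 0.25 and 0.5. Expressers will be lognormal, averaging M/(1 − f), with CVs spanning 0.35 to 1.5. I'll also try a small count for blanks, which might still signal. If the model's conclusions differ between sets, the final answer waits for cytometry.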